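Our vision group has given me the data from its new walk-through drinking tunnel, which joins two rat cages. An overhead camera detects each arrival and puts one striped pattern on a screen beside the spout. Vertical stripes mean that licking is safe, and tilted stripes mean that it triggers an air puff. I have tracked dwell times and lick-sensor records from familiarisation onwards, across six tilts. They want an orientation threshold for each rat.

Before scoring anything, I must separate out the rats that are just passing through. I'll draw histograms of familiarisation dwell times with and without licks, look for a sharp early peak with almost no licking, and set one minimum dwell just beyond it. All shorter passages get dropped, whichever pattern appeared and whether or not the rat licked. If no such peak appears, everything stays.

My reason is that the camera starts a trial even for a rat heading to bed. Its failure to lick at vertical stripes would count as a false alarm, dragging sensitivity down and the threshold angle up.

For each rat and tilt, I'll calculate (lickless passages + 0.5)/(passages + 1) for tilted stripes, H, and for the same days' vertical stripes, F. Threshold is where probit(H) − probit(F) equals 1.

Dwell time is measured after the pattern appears, though, so hurrying on can be a correct decision. I'll check that exclusion mainly lowers F, compare losses between patterns, and vary the minimum slightly. Both the original and filtered angles belong in my report.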